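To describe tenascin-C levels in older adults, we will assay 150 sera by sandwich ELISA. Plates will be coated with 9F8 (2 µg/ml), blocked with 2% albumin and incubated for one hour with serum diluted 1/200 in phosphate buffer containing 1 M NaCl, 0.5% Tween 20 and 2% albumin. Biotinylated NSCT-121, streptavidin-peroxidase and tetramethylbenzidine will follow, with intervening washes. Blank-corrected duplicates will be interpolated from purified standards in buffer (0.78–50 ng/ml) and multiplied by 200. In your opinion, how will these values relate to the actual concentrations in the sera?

Let's start with what reaches the well. Our standards are in buffer, whereas serum contains fibronectin and other proteins that could bind tenascin-C or obstruct the antibodies. To distort the answer, they would have to keep a sizeable fraction masked after dilution. But we have only 0.5% serum, contributing roughly 0.35 mg/ml protein against 20 mg/ml added albumin. Dilution favours dissociation, 1 M salt weakens electrostatic associations, and Tween suppresses nonspecific sticking. We also wash before adding the detector. Substantial masking is therefore unlikely, provided we use the same diluent for the standards so that any salt effect on capture is shared.

Could heterophilic antibodies or rheumatoid factor, which is commoner in older people, bridge our two antibodies? That might inflate an occasional sample, but at this dilution and stringency it is unlikely to shift the cohort's distribution.

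So we should expect the values to approximate the actual serum concentrations, as defined by our purified standard, without a major matrix bias. Multiplying by 200 gives a working range of 156 ng/ml to 10 µg/ml, and we would rerun anything outside it at a suitable dilution.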